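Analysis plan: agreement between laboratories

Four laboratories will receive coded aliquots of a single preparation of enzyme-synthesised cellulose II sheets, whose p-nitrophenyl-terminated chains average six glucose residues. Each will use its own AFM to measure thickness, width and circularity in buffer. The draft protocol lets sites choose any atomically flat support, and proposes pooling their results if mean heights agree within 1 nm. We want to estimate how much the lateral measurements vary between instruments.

Agreement in height does not imply agreement in shape for this material. Its rigid sheets on mica and its soft, badly tracked circles on graphite differ in height by less than our tolerance. The draft would therefore pool them and attribute a surface effect to the instruments.

We will require newly cleaved, unmodified mica at every site and exclude graphite images from the estimate. Operators will deposit 60 µL of aqueous suspension (4 mg/mL) on 1 cm², dry it in room air for 16 hours, rinse it, and image by low-force tapping under 50 mM sodium acetate at pH 5.0. No site may substitute adsorption from a dilute suspension without drying, as its equivalence has not been established.

A sheet will be eligible if it touches no other, matches in both scan directions and keeps its outline when rescanned. We will average several profiles per sheet and compare variation within and between sites.

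Support effects are only thinly documented, so our findings will cover mica-bound, rehydrated sheets and make no claim about their form in suspension.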